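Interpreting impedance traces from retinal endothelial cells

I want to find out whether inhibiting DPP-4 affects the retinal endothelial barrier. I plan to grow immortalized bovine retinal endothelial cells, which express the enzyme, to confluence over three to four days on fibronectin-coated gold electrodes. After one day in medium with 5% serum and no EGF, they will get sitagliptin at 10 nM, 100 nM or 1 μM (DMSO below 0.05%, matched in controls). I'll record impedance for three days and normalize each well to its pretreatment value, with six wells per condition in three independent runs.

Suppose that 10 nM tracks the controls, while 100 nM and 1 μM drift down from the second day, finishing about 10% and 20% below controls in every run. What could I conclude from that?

My first question is whether sitagliptin could be acting on something other than DPP-4. It half-inhibits the enzyme at roughly 20 nM, so I would estimate about one-third inhibition at 10 nM, 85% at 100 nM and nearly complete inhibition at 1 μM. Its obvious alternative targets, DPP-8 and DPP-9, need tens of micromolar, hundreds of times the first effective dose here. An unknown target would have to respond at just 100 nM to a very selective drug, which is possible but unlikely. The extra decline at 1 μM doesn't trouble me much, because residual enzyme activity still falls severalfold over that step, and a protected substrate could keep accumulating.

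I also wonder whether lower impedance could mean fewer cells or altered attachment instead of looser junctions. These concentrations are at or below therapeutic plasma levels and far below those expected to kill cells, so substantial loss is unlikely. Ageing medium and solvent are shared with the controls. A final nuclear count with VE-cadherin or claudin-5 staining would show what changed.

I would conclude that prolonged sitagliptin exposure causes a modest, concentration-dependent fall in impedance, most likely reflecting barrier weakening through DPP-4 inhibition. The delay fits gradual substrate accumulation or junction remodelling. The 10% and 20% figures are not percentage changes in permeability, and they apply to this cultured bovine model. Reproducing the effect with an unrelated inhibitor such as linagliptin would firm up the attribution, and tracer flux would show how much leak results.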